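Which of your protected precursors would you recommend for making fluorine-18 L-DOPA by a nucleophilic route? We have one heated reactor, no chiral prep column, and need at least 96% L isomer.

I'd choose a protected L-DOPA 6-boronic acid pinacol ester for copper-mediated fluorination, ideally the version with MOM ethers, N-Boc and a tert-butyl ester. I don't have a catalogue or stock of my own, so confirm availability and lot enantiomeric purity with a supplier. The stereocenter is already set and normally survives at around 99% L, while labeling and deprotection fit in one reactor.

These are reasonable starting conditions:

1. Condition the QMA with a triflate salt and water, then elute with tetrabutylammonium triflate containing only a trace of carbonate. Excess base impairs the copper chemistry and risks racemization.
2. Dry azeotropically, then add about 4 µmol of precursor, 20 µmol of tetrakis(pyridine)copper(II) triflate and 500 µmol of pyridine in 1 mL of dry DMF.
3. Heat at 110 °C for 20 minutes. Prepare the copper solution fresh, and try admitting air if conversion is poor under inert gas.
4. Deprotect with strong hydrochloric acid containing ascorbic acid at about 100 °C for 10 minutes.
5. Purify by achiral semipreparative HPLC, making sure it separates the product from ordinary DOPA formed by protodeboronation. Formulate mildly acidic with an antioxidant, because the catechol oxidizes readily.

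Plan on roughly 5 to 10% uncorrected yield in about two hours. You will still need an analytical chiral column to demonstrate 96% L, along with a residual copper test for clinical use. Run a racemic reference first to prove that the column resolves both isomers.

If you want to avoid copper or have no preparative HPLC, consider the commercial cassette route using a chiral nitrobenzaldehyde precursor, followed by oxidation and hydrolysis. It uses cartridge purification, but check module compatibility and the guaranteed L content, since your margin may be smaller. Chiral phase-transfer alkylation gives higher yields and can meet your limit, but its multiple steps make it a poor fit for a single reactor.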